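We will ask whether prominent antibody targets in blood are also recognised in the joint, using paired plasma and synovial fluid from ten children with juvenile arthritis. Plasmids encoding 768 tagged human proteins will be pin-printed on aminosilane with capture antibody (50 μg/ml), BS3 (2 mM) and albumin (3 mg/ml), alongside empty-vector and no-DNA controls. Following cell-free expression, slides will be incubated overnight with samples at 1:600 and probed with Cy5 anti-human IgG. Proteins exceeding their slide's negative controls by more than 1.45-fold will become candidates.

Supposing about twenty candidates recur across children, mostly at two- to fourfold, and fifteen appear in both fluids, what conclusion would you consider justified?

My first question is whether uneven printing, expression or capture could produce this list. With 768 proteins and a 1.45-fold cutoff, some spots could pass by chance on any slide. But if spot variation is roughly 20%, a two- to fourfold signal is well outside it, and random errors would not keep selecting the same proteins in different children and both fluids. That variation could blur the ranking or move borderline candidates across the cutoff, but it would not create fifteen shared targets.

If the conclusion proved wrong despite clean controls, I would look for something that depends on the expressed protein, since empty-vector and no-DNA spots already cover binding to plasmid, capture antibody and crosslinked albumin. An immunoglobulin product might bind the secondary directly, or an Fc-binding protein might collect IgG regardless of specificity. Either would recur in both fluids. To overturn the result, though, this would have to explain most of the fifteen, and such proteins are uncommon in a general human collection. It could plausibly remove a few candidates, which their identities and a secondary-only slide would help identify.

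I also wonder how much the overlap says about the joint itself. Plasma IgG enters synovial fluid readily, particularly through inflamed synovium, so shared reactivity is expected without any local antibody production. That limits claims about origin, but your question only requires that the antibodies be present there.

I would conclude that most of the prominent recurring targets on this array, about fifteen of twenty, are recognised by IgG in both blood and joint fluid. The individual proteins remain candidates to confirm in an independent assay. The other five are not established as specific to one fluid, because they may have just missed the cutoff in the other, and the overlap does not show that the antibodies are specific to arthritis or cause it.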